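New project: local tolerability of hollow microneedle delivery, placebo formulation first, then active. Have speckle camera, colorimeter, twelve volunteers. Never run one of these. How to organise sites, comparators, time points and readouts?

Make each volunteer their own control, with four sites on each volar forearm, at least 4 cm apart and clear of veins and creases. For the placebo stage, give each arm a dry microneedle insertion, microneedle saline, microneedle placebo and placebo by conventional intradermal needle. These separate the effects of puncture, volume, formulation and device, in duplicate, with untouched skin as the reference. Randomise positions and keep volume and delivery rate constant, using 0.1 mL unless the product dictates otherwise.

After a safety review and one to two weeks, repeat on fresh skin with active, placebo and saline by microneedle, plus active by needle if the total dose allows. Keeping placebo in that session lets you blind the comparison. If the active is new to this route, dose one or two sentinel volunteers first, with anaphylaxis cover, and include both stages in the ethics application.

Acclimatise people for 20 minutes at 22 to 24 °C. Measure at baseline, at 5, 15, 30, 60 and 120 minutes, and at 24 and 48 hours, with a day 7 check for delayed reactions or pigmentation. Stagger the injections so that every site is read on time.

Work from least to most contact: speckle imaging, photographs, blinded 0 to 4 erythema and oedema scores, then colorimetry and bleb diameter. Average about ten seconds of speckle signal at a fixed distance with the arm cushioned. Take three a* readings with minimal pressure, because pressing blanches skin. Record pain separately for insertion and infusion, along with itch, bleeding and bruising. If barrier recovery matters, borrow a transepidermal water loss meter.

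Image well beyond each bleb, because blood flow can rise without itch or wheal. By needle, even 0.1 mL of saline can give roughly 3 cm² of flare, and some drugs add their own. This varies between setups and may differ with microneedles, so check your own background in the placebo stage.

I'd make the area under the curve for change in a* the primary endpoint, or perfusion if many volunteers have darker skin. Report paired differences with confidence intervals, as twelve people will only characterise common reactions.

Blot each site with preweighed filter paper straight after delivery, because a device that leaks can look wonderfully well tolerated.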